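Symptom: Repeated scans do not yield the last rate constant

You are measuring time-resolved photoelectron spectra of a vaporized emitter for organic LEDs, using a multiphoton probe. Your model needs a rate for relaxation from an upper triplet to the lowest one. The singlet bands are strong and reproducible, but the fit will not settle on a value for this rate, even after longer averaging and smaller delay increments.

Possible cause: The upper triplet may be well populated yet barely ionized. Ejecting its excited electron leaves its original vacancy behind, and a deep vacancy corresponds to an energetic cation. More scans cannot supply the missing energy, so do not enter the rate as "faster than resolution."

Diagnosis: Compute the orbital occupations of every state, treating triplets separately. Strong singlet bands offer no reassurance about a triplet whose configuration has no low-lying singlet equivalent. Pair each state with the cation that retains its vacancy, and calculate their separation at the excited state's geometry. A separation near or above the total probe energy marks a possible blind spot.

Remedy: Repeat with extreme-ultraviolet light and inspect the high-binding-energy region. Alternatively, record transient absorption in a nonpolar solvent at the same excitation wavelength, sampling the first several picoseconds densely. Look for one band feeding another, and compare them with calculated triplet absorptions. Change solvent to check for cooling, and keep these rates distinct from vapor values.

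If all separations are easily reached, investigate overlapping bands or fast depletion.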